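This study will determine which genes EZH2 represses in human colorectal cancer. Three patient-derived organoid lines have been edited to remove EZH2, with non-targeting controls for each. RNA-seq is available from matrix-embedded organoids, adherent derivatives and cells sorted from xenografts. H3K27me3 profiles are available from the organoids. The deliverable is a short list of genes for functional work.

Expression changes after EZH2 loss arise partly from which promoters shed H3K27me3, and that loss can be uneven. In mouse lung adenocarcinoma, null tumoroids retain the mark at Hox promoters and keep those genes silent, while null monolayers induce them. Lineage genes that lose the mark respond in 3D. Hox induction is therefore an unsafe positive control.

We provisionally expect intestinal-lineage genes to respond and promoters that stay marked to remain quiet. Support comes from a single mouse model, with medium as a possible contributor, so we will check each locus here.

We will verify editing by EZH2 and global H3K27me3 immunoblots and record cell cycle profiles. Unfiltered HOX counts will be examined first, particularly because colon normally expresses some HOX genes. Those silent in both genotypes will be labeled unexpressed.

Each growth system will receive its own knockout versus control contrast, since pooled effects can cancel. Shortlisted genes must rise in organoids and xenografts (log fold change above 0.5, FDR below 0.05) and lose at least half their H3K27me3 signal. Validation will require repression by restored wild-type EZH2 but not by inactive EZH2.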